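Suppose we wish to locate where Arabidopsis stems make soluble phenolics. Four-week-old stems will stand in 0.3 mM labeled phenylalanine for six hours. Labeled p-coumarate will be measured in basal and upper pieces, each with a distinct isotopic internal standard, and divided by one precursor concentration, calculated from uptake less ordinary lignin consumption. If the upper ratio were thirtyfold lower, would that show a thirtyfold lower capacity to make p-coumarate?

Unequal recovery from woody and soft tissue is a natural concern, but the internal standard addresses losses during preparation.

The weaker point is the denominator, which is obtained by difference and then treated as a single substance in a known place. Such estimates absorb everything omitted from the calculation. In the same way, the solid that calcium precipitates from a mild seaweed extract gives an inflated alginate yield, because the balance also weighs whatever else came down.

Here, label retained or converted elsewhere in the shoot is counted as substrate for the upper stem. The denominator is much too large, and a shortage of labeled substrate would be read as an inability to use it.

Indeed, free labeled phenylalanine itself drops by a factor of about 20 above the first 2 cm, with no corresponding drop in the native pool. The lignifying base probably removes it from the xylem, and feeding appears to raise consumption above the ordinary rate. Enzyme activities also differ with height, but this ratio cannot say by how much. Measure labeled and unlabeled phenylalanine and p-coumarate in consecutive, rinsed 2 cm pieces at several times, and judge each piece's product against its own precursor enrichment.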